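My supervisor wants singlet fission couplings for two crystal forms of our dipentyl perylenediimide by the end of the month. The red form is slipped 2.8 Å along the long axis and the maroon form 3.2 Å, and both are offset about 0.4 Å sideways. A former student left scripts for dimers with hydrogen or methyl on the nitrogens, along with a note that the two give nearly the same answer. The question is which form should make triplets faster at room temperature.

Those slips worry me. They are just where pentyl hydrogens can sit over the carbons carrying the neighbour's active orbitals. Hydrogen and methyl caps both delete those atoms, so the two scripts could agree and both be wrong. Excitation energies would hardly notice, yet the coupling could be off by up to about twofold, meaning about fourfold in rate. Nor can I count on cancellation, because similar packings can shift in opposite directions.

First I will view each crystal dimer with its pentyls intact and mark the atoms near the partner's π core. I will cut beyond those atoms, keeping ethyl at the very least. The stub has to point as it does in the crystal, since letting it swing away would lose the contact again. Slips and spacing stay fixed.

Next I need five monomer states: ground, excited singlet, triplet, cation and anion. CASSCF(8,8) will do to begin with. In the nonorthogonal configuration interaction step, I will mix both charge-transfer configurations into the singlet excitations and separately into the triplet pair, which usually enlarges the coupling about tenfold.

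From the Hamiltonian elements H and overlap S of those initial and final states, I get V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). I must do the dark exciton as well as the bright one, as it may couple far more strongly.

Is ethyl enough? It has had very little checking against real chains, and the contact picture is an inference from geometry. I will therefore run full pentyl for each form at one level I can afford, compare couplings, and add carbons until the shortened model agrees. That becomes my production model.

Finally, I will compare V² exp(−ΔE/2kT) at 298 K, taking ΔE as triplet-pair minus singlet energy with dynamic correlation included. Unless the forms differ by clearly more than the remaining trimming error, I will report their order as unresolved.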